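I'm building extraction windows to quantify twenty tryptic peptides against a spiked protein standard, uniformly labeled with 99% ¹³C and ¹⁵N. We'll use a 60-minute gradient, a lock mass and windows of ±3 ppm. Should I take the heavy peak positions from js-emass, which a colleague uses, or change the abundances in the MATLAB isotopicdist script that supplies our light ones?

Your script earned its reputation on natural material, and you would be carrying that trust to a very different composition. A calculation's built-in settings may not survive such a move, even though it still runs.

Here only the heavy windows would be misplaced. Whichever way they moved, you could lose standard signal, overestimate the light-to-heavy ratio, and blame the spectrometer.

Near complete labeling, isotopicdist with just the abundances swapped can err by over 5 ppm on peptides, beyond your window. The evidence is sparse, and natural-abundance defaults are the likely but unproven explanation.

Take js-emass, which computes centroids directly. For each peptide, check that its 100% result is well within 1 ppm of the light monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. Then convert the 99% peaks to m/z and center your windows there.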